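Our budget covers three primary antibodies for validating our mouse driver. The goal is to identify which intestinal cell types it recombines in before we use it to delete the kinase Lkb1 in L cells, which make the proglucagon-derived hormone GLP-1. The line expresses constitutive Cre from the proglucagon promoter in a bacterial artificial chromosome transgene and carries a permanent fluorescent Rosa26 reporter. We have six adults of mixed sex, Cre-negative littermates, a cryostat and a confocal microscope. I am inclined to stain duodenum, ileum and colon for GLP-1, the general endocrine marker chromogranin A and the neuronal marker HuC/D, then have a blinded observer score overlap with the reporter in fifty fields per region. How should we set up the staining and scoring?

A permanent reporter records any past Cre activity, so a labeled cell need not be making GLP-1 now. That suits us, because Lkb1 deletion will be equally permanent. Related endocrine cells that once expressed proglucagon should appear as GLP-1 negative and often chromogranin A positive. Chromogranin A can be weak in L cells, but the GLP-1 stain covers those. Autofluorescence is also manageable with the Cre-negative littermates.

What would we make of labeled cells that carry none of our markers? A transgene can be active outside its expected lineage, and even a brief embryonic burst marks all descendants. Recombination in epithelial stem cells would produce ribbons running up from crypts, recognizable without an antibody. Scattered cells beneath the epithelium are harder, since they could be fibroblasts, muscle, immune cells or nerves. Scoring only overlap with our three markers could give excellent L cell coverage while leaving that population unidentified.

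This matters particularly for Lkb1. Its loss in gut mesenchymal cells is sufficient to cause hamartomatous polyps, and a small mutant population can expand. Because L cells also make the intestinal growth factor GLP-2, we could easily blame overgrowth on altered hormone output when it really came from the stroma.

Is HuC/D the best use of the third antibody, then? Enteric neuronal cell bodies cluster in ganglia, where position and shape give us a reasonable provisional identification. Stromal cells are harder to distinguish from their neighbors, and overlooking them would cost us more. We cannot say that this driver recombines there, but the risk is credible enough to decide the purchase.

We should stain for GLP-1, chromogranin A and the mesenchymal marker vimentin in place of HuC/D. In the fifty fields per region, the blinded observer should cover the full wall thickness and classify every reporter-positive cell by layer, shape and marker, including unstained ones, alongside the fraction of GLP-1 cells labeled.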